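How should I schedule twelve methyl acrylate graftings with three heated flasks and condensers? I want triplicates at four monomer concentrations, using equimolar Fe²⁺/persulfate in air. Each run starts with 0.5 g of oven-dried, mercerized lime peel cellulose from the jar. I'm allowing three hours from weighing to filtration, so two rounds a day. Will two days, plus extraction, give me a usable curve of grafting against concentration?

Your timetable assumes that the inside of a solid is available as soon as the outside is wet. Where entry is the bottleneck, a dose-response curve understates what the reagent can do. Biochemists meet this with membrane transporters: even abundant reagent modifies an inward-facing site incompletely until enough detergent opens the membrane.

In your fiber, the restriction is probably pore closure from drying. You risk twelve yields of a few percent, and the false conclusion that concentration hardly matters. Triplicates won't expose an error that they all share.

Build the schedule around a full day of reswelling, which can lift grafting above 80% at 0.24 mol/L monomer. Stir each portion slowly in 100 mL of water at room temperature for 24 hours, using spare flasks and staggering the starts so that all soak equally long. React each in its own soak water. That makes three days before extraction. Keep the iron equimolar, and budget no time for degassing, which doesn't help under a condenser.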